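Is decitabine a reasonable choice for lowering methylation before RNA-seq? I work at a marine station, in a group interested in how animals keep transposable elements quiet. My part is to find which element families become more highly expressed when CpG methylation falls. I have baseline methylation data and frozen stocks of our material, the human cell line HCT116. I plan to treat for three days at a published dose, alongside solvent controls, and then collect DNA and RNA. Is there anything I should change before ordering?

Your plan is sound, so go ahead with decitabine.

Drug choice becomes a project of its own when a mammalian protocol is carried into invertebrate embryos. There, cytidine analogs can wreck development while removing little methylation, and even related species respond differently, so several compounds have to be piloted together. You are treating HCT116, a human line in which decitabine is well established to cause substantial demethylation. The published dose already belongs to your system, and you can follow the usual procedure.

1. Set up at least three independent cultures, splitting each into a treated flask and a matched solvent control. Seed them sparsely enough to keep dividing, because the drug must enter DNA during replication.

2. Apply your published dose, typically between 0.1 and 1 µM, for 72 hours. Replace the medium and drug daily, since decitabine breaks down in water. Change the control medium on the same schedule.

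3. Record cell counts and viability. Some slowing of growth is expected.

4. Harvest DNA and RNA from the same flasks at the time your protocol specifies.

5. Confirm the loss by shallow enzymatic methyl sequencing with conversion controls. Divide methylated CpG calls by all CpG calls, and subtract each treated value from its paired control. Report that difference both in percentage points and as a fraction of the control.

6. Sequence the RNA and test for expression changes, keeping the pairing in your model. Count intergenic elements separately from copies inside genes, whose reads may simply reflect host gene transcription.

7. Use your baseline data to check that the responding elements were methylated to begin with. Changes at unmethylated copies suggest indirect or off-target effects.

Decitabine also damages DNA, so before attributing a particular response to methylation loss itself, support it with independent evidence, such as genetic depletion of DNMT1.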